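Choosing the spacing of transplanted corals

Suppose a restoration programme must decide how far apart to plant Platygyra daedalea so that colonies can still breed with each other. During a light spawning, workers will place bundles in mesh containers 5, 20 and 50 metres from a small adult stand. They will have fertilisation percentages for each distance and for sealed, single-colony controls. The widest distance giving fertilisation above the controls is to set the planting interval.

The interval must rest on outcrossing, which these counts cannot isolate. Bundles of this species can self-fertilise in mesh while sealed controls remain blank. A steady percent or two at distant stations could therefore be pure selfing, leading workers to plant colonies too far apart to mate.

Rear embryos, including late developers, for at least 36 hours, separated by mother and station. Genotype the larvae, egg donors and nearby gravid adults. Assign paternity with selfing allowed and mothers among the candidate fathers. For each distance, calculate:

Outcrossing = total fertilisation × (outcrossed larvae ÷ genotyped larvae).

State how many larvae and mothers contributed, as only sequenced survivors are represented.

Why sealed controls miss selfing is unsettled. Colonies may vary in self-compatibility, ageing gametes may lose their barrier to selfing, or sealing may inhibit fertilisation. The procedure is the same in each case, because genotypes expose selfing regardless of its cause.

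Choose the spacing from the outcrossing estimates. Where only counts exist, label them upper bounds and do not use them to justify wide planting.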